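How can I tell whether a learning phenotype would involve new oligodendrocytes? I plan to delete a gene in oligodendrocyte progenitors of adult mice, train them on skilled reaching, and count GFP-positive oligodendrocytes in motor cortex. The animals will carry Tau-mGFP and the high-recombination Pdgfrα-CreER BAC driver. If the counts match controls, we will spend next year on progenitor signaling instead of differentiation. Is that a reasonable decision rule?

The natural first move is to take the strongest driver and count green cells, but with Tau-mGFP that driver blankets motor cortex in GFP. You would have no counts to base the decision on. The effect is known from one adult C57BL/6 colony, and its cause is unresolved. On thin evidence, giving just one tamoxifen dose does not rescue it.

Trace with Pdgfrα-CreERT2, the less efficient 2008 line. Test the pairing first by staining for GFP and PDGFRα at day 7 and your final time point. You need distinguishable cells and almost no GFP in vehicle-treated littermates of that genotype.

Even then, matching counts are weak grounds for redirecting a project, because many progenitors will still have the gene. Run the efficient driver without Tau-mGFP as well. Supply EdU in drinking water at 0.2 mg/mL for 24 days, from 7 days after the first tamoxifen dose. Check that almost every progenitor is labeled, then compare EdU-positive, CC1-positive densities. Set aside reduced cell production only if this comparison also shows no difference.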